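Can a model fit well and still mismeasure? A protein's unfolding is often fitted with just two forms, folded and unfolded. Stabilizing a floppy outer helix can then masquerade as a large gain in overall stability, probably because separate transitions blend together. Prescribing too few states pushes their neighbours' effects into the reported number.

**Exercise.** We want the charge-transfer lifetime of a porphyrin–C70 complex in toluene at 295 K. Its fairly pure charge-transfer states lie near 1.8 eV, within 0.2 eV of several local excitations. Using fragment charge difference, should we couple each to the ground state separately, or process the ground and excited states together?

**Solution.** Separate treatment also prescribes two states, inviting outside effects into the result. The local excitations resemble the helix's overlooked transition, and the coupling resembles the stability gain. Stray transition charge from mixing, multiplied by the gap, would probably make the lifetime too short. Whereas the protein needs another kind of measurement, this problem can be tackled by reanalysis.

Choose joint treatment, because a large gap does not insulate the ground-state coupling. Pairwise recombination values can be 30 to 100 times too large even at good purity, while separation values shift up to threefold either way.

Diagonalize the full charge-difference matrix and group eigenvalues near 0 and ±2. Transform the Hamiltonian, rediagonalize within each group, and read the couplings between groups, adding states until they converge. Support across systems is uneven, so calculate the pairwise values too, to learn whether this complex is affected.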